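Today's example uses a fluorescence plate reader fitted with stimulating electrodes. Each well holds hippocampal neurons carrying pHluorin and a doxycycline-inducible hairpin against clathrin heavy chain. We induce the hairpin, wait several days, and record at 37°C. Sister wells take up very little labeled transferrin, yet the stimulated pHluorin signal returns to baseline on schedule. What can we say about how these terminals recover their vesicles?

We can say only that they tolerate this knockdown. Transferrin uptake fails early, so it cannot certify sufficient depletion. Expect nearly normal retrieval with a quarter of the clathrin left, and collapse around an eighth, even at body temperature.

So extend induction until about 90% is gone, sampling daily once loss nears 70%. Each day, stain sister wells and divide background-subtracted clathrin signal by that of uninduced controls. Plot uptake and retrieval rate against that fraction before inferring independence. Laboratories report mixed results, so let your own curves locate the drop.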